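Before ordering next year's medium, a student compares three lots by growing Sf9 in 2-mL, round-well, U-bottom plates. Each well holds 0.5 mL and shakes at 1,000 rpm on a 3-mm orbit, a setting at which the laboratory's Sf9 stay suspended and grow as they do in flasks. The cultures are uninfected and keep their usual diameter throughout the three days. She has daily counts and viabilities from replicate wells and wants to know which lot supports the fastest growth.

1. These Sf9 are uninfected and of normal size. Why does that matter?

They are the very cells for which this speed is known to work, so the counts can be trusted.

2. When would the same setting fall short?

Hi5 and swollen, infected Sf9 sink faster and need about 1,200 rpm with this plate and orbit, including during virus amplification. Neither is present here.

3. How should she proceed?

She should keep 1,000 rpm, calculate doubling time during exponential growth as elapsed time × ln 2/ln(final count/initial count), and choose the fastest lot with good viability.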